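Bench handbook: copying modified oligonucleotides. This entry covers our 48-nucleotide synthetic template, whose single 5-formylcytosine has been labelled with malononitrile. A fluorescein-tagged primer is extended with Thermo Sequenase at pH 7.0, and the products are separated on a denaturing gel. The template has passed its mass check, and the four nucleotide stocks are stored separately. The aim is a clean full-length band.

The usual choice is extra dATP, since this adduct reads as T, but inserting A there makes the enzyme pause.

1. Lower dATP to 37.5 µM and raise dGTP to 150 µM, because G also enters opposite the adduct and permits cleaner read-through. Keep dCTP and dTTP at 75 µM each.
2. Incubate for two hours at 60 °C, because insertion is slow.
3. Compare stalled and full-length bands, since evidence covers only a few short templates. If pausing stays strong, reduce dATP further, watching for new stops from dATP shortage.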